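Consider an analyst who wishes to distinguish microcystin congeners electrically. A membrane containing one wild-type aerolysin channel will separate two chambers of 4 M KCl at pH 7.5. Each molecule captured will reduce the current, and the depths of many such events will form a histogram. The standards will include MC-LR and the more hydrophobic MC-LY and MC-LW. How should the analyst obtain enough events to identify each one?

Raising concentration is the familiar way to collect events faster, but in this system it also changes their shape. An excess of any of these congeners yields blockades with two levels. Such events impede identification and often fail to end, particularly at lower voltages. They arise at 2 µM MC-LR and at a mere 50 nM MC-LY or MC-LW. Suitable loadings are 50 nM for MC-LR and at most 25 nM for the other two.

The raw trace should govern any adjustment. Stepped blockades call for dilution, which restores usable events. To confirm overload, record before and after diluting at constant salt and voltage, and look for a fall in the proportion of stepped or uncleared events.

Long, infrequent blockades from hydrophobic congeners at 100 mV call for 160 mV. The evidence for their poor yield at 100 mV is qualitative and can be checked by viewing both settings. Where events are infrequent but clean and promptly cleared, a longer recording is worth trying.

For this panel, the analyst should start at the low loadings and record at 160 mV.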